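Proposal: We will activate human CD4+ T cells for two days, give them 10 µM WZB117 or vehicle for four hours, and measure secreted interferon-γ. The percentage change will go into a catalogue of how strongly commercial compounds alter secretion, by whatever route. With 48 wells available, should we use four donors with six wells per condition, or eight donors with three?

Review: One blocker at one dose made me hesitate, because a compound that disturbs two processes gets both effects credited to its advertised target, and replication only makes that error more precise. Catalase, added to measure peroxide's share of honey's antibacterial action, can inflate that share by also weakening methylglyoxal. WZB117 can similarly lower T cell respiration from 1 µM, while fully blocking glycolysis only near 100 µM. Labs differ on this, so anyone claiming glucose dependence should titrate against both rates.

Your catalogue, however, records the compound's effect by any route. Suppression through respiration belongs in that number, so drug against vehicle is the right comparison as it stands. Use eight donors, since people usually vary more than wells do. Average each triplicate, calculate each donor's drug-to-vehicle ratio, and base the confidence interval on those eight values.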